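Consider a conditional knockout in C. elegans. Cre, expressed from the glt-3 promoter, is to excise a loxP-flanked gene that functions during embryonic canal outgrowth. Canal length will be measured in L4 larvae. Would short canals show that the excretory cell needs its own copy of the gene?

Start from how a short canal would arise. Let D(t) be the set of cells making Cre at time t. Excision is permanent, so the cells that may lack the gene comprise every D(t) up to the end of outgrowth, plus their descendants. Call this set K. A defect absent from Cre-only and loxP-only controls places the requirement somewhere in K. It singles out the excretory cell only if K contains nothing else.

Existing glt-3 and pgp-12 reporters are active in other tissues of the embryo, so that condition cannot be assumed. Whether the extra activity might reflect the fragment or its transgene context never enters the argument, since Cre cuts in either case.

The procedure follows. Estimate K by imaging entire embryos through outgrowth, using a reporter matched in fragment and copy number. If K includes other cells, shrink it with a cleaner driver or turn to mosaics. The 785 bp T28H11.8 promoter gives detectable expression only in the excretory cell and is on by the threefold stage, although protein made before excision may persist.

Here, image glt-3 first, and move Cre to T28H11.8 if other cells are labeled.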